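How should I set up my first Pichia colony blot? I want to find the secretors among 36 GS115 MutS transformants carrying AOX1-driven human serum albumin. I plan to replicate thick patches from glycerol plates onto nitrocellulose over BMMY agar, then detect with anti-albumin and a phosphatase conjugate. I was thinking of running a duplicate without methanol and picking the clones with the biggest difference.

Pick by comparison with an empty-vector strain patched on the same membrane. An albumin-secreting MutS strain can look equally dark at 0% and 1% methanol in this setup, so your biggest-difference rule could reject an excellent clone. The blot still separates producers from nonproducers.

If you also want a methanol-free control, test it first. Put your clones and the empty-vector strain on BMMY, on a 0% plate next to it, and on a sealed 0% plate incubated somewhere else. Rinse off the cells and develop everything together, taking an early and a late photo. A difference that vanishes between photos means saturation.

Faint empty-vector color after long development comes from host phosphatases, but a dark patch needs fixing before you score. Signal above that patch on BMMY alone validates the methanol-free control. Signal on the adjacent 0% plate but not the sealed one suggests vapor. Signal on the sealed plate means that control fails.

Take the clones that clearly beat the empty-vector patch and run Westerns on their supernatants.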